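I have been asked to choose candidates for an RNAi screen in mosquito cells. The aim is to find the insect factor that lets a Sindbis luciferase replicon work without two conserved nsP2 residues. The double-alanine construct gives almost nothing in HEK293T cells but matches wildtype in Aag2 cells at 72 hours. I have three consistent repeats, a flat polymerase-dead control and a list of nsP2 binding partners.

The whole screen assumes that mutant RNA made the light in Aag2 cells, and nobody has checked that. Luciferase reports whichever genome replicates. An error-prone polymerase can produce revertants that take over within two or three days, even without spread, and it may happen in only one host. I could be hunting a factor that does not exist. The dead control cannot reveal this, and repeats may simply repeat the selection.

Before choosing genes, I will sequence what replicated.

1. I will repeat the transfection, save input transcript, and collect RNA with luciferase readings at 4, 12, 24, 48 and 72 hours.
2. I will remove template DNA and run RT-PCR across both codons, including a control without reverse transcriptase. The input and every condition with signal will go for sequencing.
3. At each altered base, I will divide the wildtype peak height by the summed peak heights. Consensus calls hide mixtures and partial revertants, and even Sanger traces can miss variants below roughly 10 to 20 percent.
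4. I will confirm that replicon RNA clearly exceeds the dead control. Otherwise, leftover input could mask revertants, and I will need later samples or the negative strand.

A rising wildtype fraction would mean that the substitutions are costly in mosquito cells too. I would score reversion, stop treating those readings as mutant fitness, and repeat from a freshly isolated, verified clone, since trace contamination looks the same.

If the alanines persist, I will sequence overlapping amplicons across the replicon for compensatory changes. Tolerance requires stable sequence and early kinetics matching wildtype. I will also compare wildtype amplification between lines, because a general defect could sink below detection in the weaker one.

Evidence on how often takeover happens is thin, so our own RNA must decide whether the screen goes ahead.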